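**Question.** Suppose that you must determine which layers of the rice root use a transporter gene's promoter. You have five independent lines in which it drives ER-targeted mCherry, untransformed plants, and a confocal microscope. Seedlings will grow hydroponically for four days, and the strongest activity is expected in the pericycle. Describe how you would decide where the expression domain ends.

**Model answer.** The task is to locate production from a long-lived product, next to a rich source. If even a small fraction travels, nearby regions appear productive too. Thus puromycin, a tag for new proteins, can give signal in axons when applied only to neuronal cell bodies, possibly through transport of tagged protein or spread of the tag.

Here the pericycle is the rich source, and adjoining layers could be falsely included, making the domain too wide.

In Arabidopsis roots, ER-targeted mCherry constructs can also yield free mCherry, which crosses plasmodesmata and mimics graded promoter activity. This should be suspected in rice, and agreement among lines would not exclude it.

I would therefore draw the boundary by subcellular pattern. I would take thin, high-magnification sections through nuclei in each layer, adjusting the exposure for dim cells. An ER network surrounding a dark nucleus counts as expression. Signal filling nucleus and cytoplasm, and declining with distance from the source, indicates probable import. Finally, I would test the boundary by RNA in situ hybridization, which should agree with the ER-positive domain if the halo is imported.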